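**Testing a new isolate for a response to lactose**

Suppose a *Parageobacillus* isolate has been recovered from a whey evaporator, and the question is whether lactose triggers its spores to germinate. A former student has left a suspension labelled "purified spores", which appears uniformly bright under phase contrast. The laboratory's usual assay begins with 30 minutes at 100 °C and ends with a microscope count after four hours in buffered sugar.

Find out how the suspension was purified before heating it. Ethanol cleaning is itself an activation, and adding the usual heat step can remove almost the whole sugar response. Intervening washes do not prevent this false negative.

If the history is unknown, prepare fresh spores for four days at 55 °C. Keep to that schedule, because younger spores may not respond and seven-day spores can lose their response to lactose. Then take one of two routes:

- Expose the spores to 50% ethanol at 25 °C for one hour and wash them four times in water.
- Clean them in water alone, hold them at 100 °C for 30 minutes, and chill them on ice.

This advice rests on a handful of strains. For a new isolate, compare both routes with untreated and ethanol-then-heat portions across three independent preparations. Incubate at 55 °C in lactose, in 100 mM glucose and in plain buffer. Count 100–150 spores at zero and four hours, scoring grey and dark ones as germinated. A negative lactose result is most convincing when the same singly activated spores respond to glucose.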